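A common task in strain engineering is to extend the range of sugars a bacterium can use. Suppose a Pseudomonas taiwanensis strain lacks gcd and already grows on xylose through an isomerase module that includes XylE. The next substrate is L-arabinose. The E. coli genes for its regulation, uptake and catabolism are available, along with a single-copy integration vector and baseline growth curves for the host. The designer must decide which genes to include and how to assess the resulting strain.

Integrate only araC and araBAD, with their native divergent promoter region, and leave out araE and its promoter. A dedicated transporter looks like a harmless precaution, but in this background araE impairs growth on arabinose even in single copy under native control. Existing uptake is enough for araCBAD to support good growth. Excess AraE after induction is the likely cause, although this is unmeasured.

Follow independent clones on arabinose and glucose for up to a week, since glucose alone hides the defect. Record lag separately from growth rate, the slope of ln(OD) against time. Long, uneven lags suggest that mutants are taking over, so look for a harmful or overactive component before adding transport or raising expression. Retest colonies from independent late cultures, sequence their cassettes, and rebuild any recurring change in the unevolved parent. Accept the explanation when both lag and rate match the isolates.

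Results differ between laboratories, so check your host by building any transporter as a separate variant. Other hosts or low sugar concentrations may need one, starting with weak, graded expression.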